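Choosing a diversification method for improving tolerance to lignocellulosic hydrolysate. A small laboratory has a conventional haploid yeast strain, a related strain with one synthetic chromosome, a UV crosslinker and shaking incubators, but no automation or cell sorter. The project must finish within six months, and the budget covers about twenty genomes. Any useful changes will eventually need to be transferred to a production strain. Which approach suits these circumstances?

I'd use adaptive evolution by serial transfer of the conventional haploid, with UV mutagenesis in half the lines. Hydrolysate tolerance usually involves genes across the genome, and growth does the screening for you.

1. In the first two weeks, find the hydrolysate concentration that roughly halves growth rate. Freeze one batch for the whole project and keep its pH fixed near 5.
2. Start three untreated lines and three irradiated to about 30 to 50% survival, recovering them in the dark to prevent photoreactivation.
3. Transfer 1:100 every two days or so for ten to twelve weeks, giving over 200 generations. Raise the concentration as growth improves and freeze samples weekly.
4. In month four, retest clones after passage without hydrolysate, checking fermentation as well as growth. Sequence the parent and two clones per line, leaving seven genomes for follow-up.
5. Spend the last two months rebuilding changes by CRISPR, prioritizing genes hit in independent lines. Test them in the production strain early, because benefits often depend on background.

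SCRaMbLE is quicker at generating variants, but it samples only your one synthetic chromosome, and complex rearrangements are awkward to transfer. It deserves a side experiment if that chromosome carries promising dosage targets. If you can get the production strain now, evolving it in parallel could spare you the transfer altogether.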